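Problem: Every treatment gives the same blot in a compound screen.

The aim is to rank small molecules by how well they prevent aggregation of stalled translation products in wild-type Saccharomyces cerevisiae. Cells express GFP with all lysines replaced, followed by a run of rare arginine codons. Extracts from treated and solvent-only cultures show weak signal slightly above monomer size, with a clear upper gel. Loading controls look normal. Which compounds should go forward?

A stalled chain can carry alanine-threonine (CAT) tails without forming detectable aggregates. Lysine removal favours tailing by preventing normal Ltn1 ubiquitylation, but lysine-free GFP accumulates poorly. With this stall, expect no aggregates in plain extracts. These blots cannot rank compounds.

Remedy:

1. Change to a carrier that tolerates lysine removal, the HA-tagged Protein A ZZ domain. Substitute arginine for all lysines using yeast-preferred codons, and check the tag and junctions.
2. Append a hammerhead ribozyme and in-frame GFP without an intervening stop. Retain this pairing, since each element's contribution is unknown.
3. Compare lysine-free and lysine-containing controls that terminate before the ribozyme. A much weaker lysine-free band warns of an unsuitable carrier.
4. Spin lysates at about 1,000 g for five minutes, as 16,000 g pellets aggregates. Boil in SDS and transfer the stacking gel too.
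5. Require a slow aggregate smear in solvent-only cells, and verify that deleting RQC2 abolishes it.
6. Repeat the screen, scoring aggregates separately from the tailed smear near the monomer.

Avoid screening under proteasome inhibition, which itself disturbs proteostasis.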